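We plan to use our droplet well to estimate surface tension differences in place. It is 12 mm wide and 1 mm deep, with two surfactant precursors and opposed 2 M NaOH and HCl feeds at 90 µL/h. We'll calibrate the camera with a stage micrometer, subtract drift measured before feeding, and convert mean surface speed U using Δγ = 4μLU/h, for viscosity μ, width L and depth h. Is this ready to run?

Your blank is taken before any reagent enters, so it omits much more than the property you want to measure. Whatever the reagents do simply by being there will survive subtraction and be counted as signal. In marrow cultures, similarly, a control without antibodies misses their nonspecific binding to mast cells, which then appear to carry markers they lack.

Here the unblanked signal is feed-driven circulation. Your formula would convert it into a surface tension difference, potentially reporting a surfactant gradient where none exists.

The plan needs more controls. Opposed molar feeds can drive paired vortices at this depth without forming surfactant, possibly through buoyancy. Even flow directed away from the base cannot be assumed to be Marangoni flow.

Add runs lacking each precursor in turn, with both feeds, their rates and the depth preserved. Compare two-minute velocity averages with those from complete wells. If the speeds are indistinguishable, report no detectable surfactant contribution to circulation. Convert any reproducible excess only as a rough estimate, since the flows may interact. Record droplet clustering separately, because the surfactant can cause it even while the feeds turn the vortices.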